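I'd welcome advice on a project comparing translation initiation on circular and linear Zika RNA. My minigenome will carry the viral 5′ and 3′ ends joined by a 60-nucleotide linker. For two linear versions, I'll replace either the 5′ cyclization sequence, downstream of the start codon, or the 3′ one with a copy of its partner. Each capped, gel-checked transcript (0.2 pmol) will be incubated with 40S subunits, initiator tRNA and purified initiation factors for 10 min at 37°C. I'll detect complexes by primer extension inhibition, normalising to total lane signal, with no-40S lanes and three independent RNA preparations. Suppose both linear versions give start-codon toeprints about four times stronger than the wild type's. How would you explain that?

Toeprinting works best on messages whose coding region lets a primer bind and reverse transcriptase travel freely to the ribosome. Here the cyclization duplex lies downstream of the start codon, so the enzyme can meet it before reaching the toeprint position. Stalling there would hide complexes on the wild type, both mutations would relieve it, and normalising to total lane signal would not correct it.

To create a fourfold difference alone, however, the duplex would have to stop about three quarters of the enzymes. Reverse transcriptase usually gets through a helix of roughly a dozen ordinary base pairs with some pausing, so such a severe block is unlikely. It would also be conspicuous in the wild-type no-40S lanes as a dominant stop between the primer and the toeprint position. Any smaller loss can be allowed for by expressing the toeprint as a fraction of the products that reach or pass that position.

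The substitutions might also affect initiation directly, particularly the 5′ change, which lies near the start codon. The 3′ replacement leaves that whole region unchanged, though, and gives the same increase. Two unrelated sequence effects of equal size are much less plausible than the shared loss of pairing.

The best explanation is that cyclization inhibits initiation. The short linker keeps the wild-type ends close and favours their pairing, which builds structure around the start codon and hinders the 40S subunit from scanning to it and settling there. Either replacement opens the RNA, allowing roughly four times as much 48S complex to form. Combining the two replacements to restore pairing should bring the signal back down. The size of the effect applies to this minigenome, whose ends meet more readily than those of a full genome.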